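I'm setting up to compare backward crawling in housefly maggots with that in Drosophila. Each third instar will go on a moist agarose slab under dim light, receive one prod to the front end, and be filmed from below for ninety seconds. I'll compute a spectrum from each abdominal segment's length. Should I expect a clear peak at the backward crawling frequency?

You would be giving an instantaneous input and analysing the output as a steady oscillation. A spectral peak is sharp only when the movement repeats, and responses to passing disturbances often die away too soon. Continuing to record just adds whatever the subject does next.

I suspect your maggots will recoil briefly, turn and crawl forward. The backward portion alone would then give a broad hump. The whole recording might give a clear peak belonging to forward crawling, which you could easily mislabel. Check by counting consecutive backward waves after a few trial prods.

Drosophila offers something to try if the counts are low. In its third instars, a single filament of dental floss left tied around the thorax induces bouts of 3–10 backward waves, with abdominal phase lags resembling those of the isolated nervous system. We don't know why, so I can't promise the same response, or the same period, in a housefly.

Blot a few maggots, slip a loop over each head, and tighten it on the thorax until it indents without cutting. Trim the ends, leave the loop on, and film after 30 seconds. Tighten slightly if it slips or no reversals appear, and use a looser tie on a fresh animal if peristalsis stops. Compute spectra only if you obtain straight backward bouts of three or more waves.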